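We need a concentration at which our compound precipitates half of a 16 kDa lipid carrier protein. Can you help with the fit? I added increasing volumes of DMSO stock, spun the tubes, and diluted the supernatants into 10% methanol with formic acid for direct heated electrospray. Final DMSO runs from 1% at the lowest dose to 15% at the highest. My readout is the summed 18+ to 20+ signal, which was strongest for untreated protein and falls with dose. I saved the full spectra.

A fit now could report a precipitation midpoint for a compound that precipitates nothing. DMSO rises with your dose, and at roughly 5–15% it can move acid-unfolded protein to lower charge, by two or three states at your top level. Being slow to evaporate does not make it a dependable supercharger. Your chosen peaks could fade while lower charges grow.

This is not seen in every laboratory, so test it on yours. Spray a fixed amount of protein without compound at each DMSO percentage, keeping the source settings unchanged. Flush between runs and finish with a DMSO-free control to check for carryover. For each spectrum, compute the mean charge, Σ(zI)/ΣI, from charges z and intensities I. Expect something near 16–17 at the top dose if the shift applies.

At each percentage, choose the adjacent states carrying the most control signal and extract them at m/z = M/z + 1.007, using the exact average mass. Divide each sample's sum by its matched control's, and fit only if a decline remains. Next time, equalise DMSO across all tubes.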